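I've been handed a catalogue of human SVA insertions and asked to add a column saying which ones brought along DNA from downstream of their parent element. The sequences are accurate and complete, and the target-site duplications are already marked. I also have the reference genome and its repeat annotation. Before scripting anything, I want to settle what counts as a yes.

My instinct is to require 30 bp and one genomic hit, but both rules would undercount. A transduction can be about 9 bp, often just the parent's target-site duplication. I'll therefore align insertions with short extras to plausible parents, flanks included, and look for those bases immediately after the parent's tail. Unrelated SVA flanks will show me how often that happens by chance. When a longer segment hits several places, I'll exclude probable fellow copies, meaning hits followed by poly(A) or enclosed with an SVA in one duplication pair, and seek the origin among the rest.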